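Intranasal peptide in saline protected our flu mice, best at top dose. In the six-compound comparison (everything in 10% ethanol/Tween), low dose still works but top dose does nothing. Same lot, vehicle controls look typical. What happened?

Most likely the peptide aggregated or precipitated in the ethanol/Tween at the top concentration, while the low dose stayed dissolved. The same lot and a working low dose argue against bad peptide or a changed model.

1. Aggregation is concentration dependent, and both ethanol and dilution from an ethanol stock can trigger it. The fix is to return the peptide to saline.
2. The top dose and vehicle together may irritate the airway enough to cancel the protection, which vehicle controls would not reveal. Earlier weight loss in that group would be a hint. Saline should fix this too.
3. The top dose may have been misprepared, or become acidic if the peptide is a TFA salt and the new vehicle is unbuffered. Check the worksheet and bring the pH to about 6.5 to 7.4, provided it stays soluble.

To tell these apart, make the low and top doses in both vehicles exactly as on the study day, including the order of addition and standing time. Check for haze or gel, measure pH, spin at about 15,000 g for ten minutes, and assay the supernatant, preferably by HPLC because Tween can interfere with protein assays. Loss only from the top dose in ethanol/Tween would largely settle it. Soluble aggregates can survive spinning, so if recovery is normal, compare activity in vitro or run size exclusion. Test any leftover dosing solution too.

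If the peptide is fully dissolved and active, give three or four uninfected mice the top dose in each vehicle, alongside vehicle alone, and measure lavage neutrophils and protein at 24 hours.

For the repeat, run the peptide and any other soluble compounds in saline with their own saline control, and compare each compound against its matching vehicle. Sharing a solvent does not necessarily cancel its effect, which can vary with compound and dose. Include one top dose peptide group in ethanol/Tween to confirm that the vehicle is responsible, since so far the two vehicles come from separate experiments. If protection differs, rank compounds only within each vehicle. If a shared vehicle is essential, try 2% ethanol or less, dissolving the peptide in the aqueous part first, and check it against saline at both low and top doses. Meanwhile, don't rank the peptide on this top dose result.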